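A fluorescent reporter virus is meant to tell you how much of a culture is infected. But when infected cells fuse and die, their light goes out. Untreated wells, where infection is furthest along, can then look deceptively mild, and a useful drug can seem to do nothing.

Now take synuclein deposits in mouse brain, usually identified by a phosphorylation stain. Tag the protein fluorescently and you find some deposits that the stain misses, often in dying cells. We don't know why. Notice the common pattern, though: the severe cases remove themselves from the tally.

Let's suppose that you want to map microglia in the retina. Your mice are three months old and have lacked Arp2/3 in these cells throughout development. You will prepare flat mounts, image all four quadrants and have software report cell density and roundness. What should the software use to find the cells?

Software sees only what is stained, and here the staining is supplied by the cells you have disturbed. Give it CD11b, and you may repeat the mistake made with the viral glow and the phosphorylation stain, reporting a sparse population with its most abnormal members missing.

In the brain, microglia made reactive by developmental Arp2/3 loss can stay CD45-low while separating into CD11b-high and markedly CD11b-low populations. So CD11b is unreliable, and you can't count on brighter CD45 to rescue you. The mechanism is unknown, and for retina this is only a suspicion. Test it by checking IBA1 against nuclear PU.1 in mutants and Cre-only controls. Detect cells with IBA1 if it holds up, or with parenchymal PU.1 if it doesn't, and then measure CD11b within those cells.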